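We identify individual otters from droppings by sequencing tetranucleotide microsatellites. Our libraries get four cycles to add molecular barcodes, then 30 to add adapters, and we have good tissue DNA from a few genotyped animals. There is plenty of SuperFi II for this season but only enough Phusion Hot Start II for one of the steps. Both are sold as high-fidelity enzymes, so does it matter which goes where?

Put Phusion in the barcoding step for now. Enzyme choice in those few cycles can change raw stutter more than in the long PCR, and collapsing barcode families won't close the proportional gap. Expect perhaps half the stutter you would get with SuperFi II. Their shared proofreading and DNA-binding domains don't make them slip equally.

Support for this is limited and may not transfer to otter loci, so barcode your tissue DNA with each, using one adapter enzyme. Compare each locus's share of assigned reads that are one repeat short, both raw and collapsed.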